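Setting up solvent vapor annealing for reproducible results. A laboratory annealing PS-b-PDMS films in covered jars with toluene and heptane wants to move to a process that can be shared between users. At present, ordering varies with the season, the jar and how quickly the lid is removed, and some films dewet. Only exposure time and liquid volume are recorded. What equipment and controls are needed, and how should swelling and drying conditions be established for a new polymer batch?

Replace the jars with a temperature-controlled flow chamber, and define recipes by measured film swelling and drying rate. Your variability most likely comes from changing temperature, vapor composition and evaporation rate.

Use a small steel or glass chamber with a window, solvent-compatible seals and a reflectometer. Supply dry nitrogen through three mass flow controllers, serving separate toluene and heptane bubblers and a dilution line. Hold the bubblers and stage to about 0.1 °C, keep the bubblers slightly cooler than everything downstream to prevent condensation, and vent to a hood.

For each new batch:

1. Fix the substrate treatment and dry thickness, and run the old batch alongside. A grafted PS or PDMS brush makes wetting more consistent.
2. Measure the swelling ratio, meaning swollen divided by dry thickness, against dilution. Start near your best jar condition, remembering that the vapor is richer in heptane than the liquid. Heptane favors PDMS and toluene favors PS, so their ratio can change morphology.
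3. Screen swelling ratios of about 1.3 to 2.2 for 15 to 30 minutes, then vary time. Poor order at low swelling suggests insufficient mobility, while disorder at high swelling suggests excessive dilution.
4. Compare purges lasting seconds, a minute and ten minutes. Fast drying usually preserves the swollen arrangement best, while slow drying lets it relax. Always dry before opening.
5. Inspect optically, then by SEM after brief CF4 and oxygen etches, since a PDMS surface layer hides the pattern. If films dewet, reduce swelling or time and check substrate cleanliness. Terraces call for adjusting the starting thickness.
6. Choose the middle of the working window and confirm it with different users on three days.

Save the thickness trace, flows, temperatures and measured period for every run, and anneal a reference film weekly. If funds are short, a sealed, thermostatted chamber with a reflectometer and a metered nitrogen purge gives much of the benefit.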